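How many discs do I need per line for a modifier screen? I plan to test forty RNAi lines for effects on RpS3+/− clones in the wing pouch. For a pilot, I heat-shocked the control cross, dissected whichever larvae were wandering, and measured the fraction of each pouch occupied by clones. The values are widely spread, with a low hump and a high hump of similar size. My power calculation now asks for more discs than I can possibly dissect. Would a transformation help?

Repeat the pilot with sexed larvae before you transform anything. Your low hump is probably male, because Minute clones occupy much less of the pouch in males than in females.

With male fraction p and sex means M and F, your pooled variance is the weighted within-sex variance plus p(1 − p)(F − M)². That extra term inflates your sample size. Mixing also creates false hits, since a female-rich sample resembles a suppressor and a male-rich sample resembles an enhancer.

Take both sexes from the same vials and measure the gap, which is worth confirming because the evidence comes from one laboratory. Then choose one sex for the screen and use its within-batch standard deviation, s. For 80% power at a two-sided 5% level, you need roughly 16s²/d² discs per group to detect a difference d, and more if you correct for forty tests.

Include controls of that sex in every heat shock. For hits, score apoptosis separately at clone borders and centres in full-depth stacks, because coverage can change through growth alone.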